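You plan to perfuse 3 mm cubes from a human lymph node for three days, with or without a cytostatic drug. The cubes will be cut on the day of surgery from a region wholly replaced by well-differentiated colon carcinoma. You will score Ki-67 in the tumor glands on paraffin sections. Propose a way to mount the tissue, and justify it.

Model answer: Perfusing a cut specimen raises the question of whether its cells will stay put, because moving medium can remove those that are poorly secured. This probably explains why lymphoid tissue loses lymphocytes in collagen sponges. It keeps more cells and survives better in 0.5% agarose, which still permits CAR T testing.

Washout of that kind requires loose cells, however. Although these cubes come from a node, they consist of gland-forming epithelium and its stroma. The cells being scored are bound to one another by adherens junctions and desmosomes, and to matrix by integrins. The lymphoid reason for changing mounts is therefore absent. I would use the standard collagen sponge sandwich for both arms and compare Ki-67 on day three.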